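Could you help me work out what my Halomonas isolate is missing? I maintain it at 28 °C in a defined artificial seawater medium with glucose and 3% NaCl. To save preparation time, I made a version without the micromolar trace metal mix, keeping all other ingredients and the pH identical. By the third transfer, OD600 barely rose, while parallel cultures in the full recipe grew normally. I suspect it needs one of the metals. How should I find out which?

Your suspicion is reasonable, and you can go straight to adding the metals back. Salt would be the first suspect if you had changed the base medium, as in a move from Marine Broth to LB, where Halomonas often need more NaCl than their listed amount. However, your two recipes share the same base and major salts, and removing micromolar ingredients leaves salinity essentially unchanged. Stay at 3% NaCl.

1. Wash cells in the simplified medium and passage them in it until growth slows, to reduce carryover.
2. Inoculate replicate cultures at OD600 0.05 with no mix, the complete mix, and versions of the mix that each lack one metal. Use clean plastic or acid-washed glass, since stray metals can conceal a requirement.
3. Incubate at 28 °C and read against matching blanks until the complete cultures reach stationary phase.
4. Wherever an omission prevents growth, restore that metal at its usual concentration.

Report a requirement if the addition brings growth back and the effect holds on subculture. More than one metal may be involved.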